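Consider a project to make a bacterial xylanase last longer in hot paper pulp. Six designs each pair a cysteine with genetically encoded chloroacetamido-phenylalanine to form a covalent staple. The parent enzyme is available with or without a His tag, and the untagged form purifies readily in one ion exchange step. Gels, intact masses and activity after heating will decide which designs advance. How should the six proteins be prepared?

The customary approach is to nickel-purify tagged variants and discard those with extra bands, but this risks losing good sites. Chains with an unreacted electrophile and a free cysteine can join one another. Limited evidence from stapled myoglobin shows more oligomers by the tagged nickel route, for unknown reasons. For xylanase this is only a risk, which comparing both routes on a reducing gel would test. Checking tagged material first makes sense when untagged purification is laborious. Here it is easy, so begin with tag-free ion exchange, and try a second route before rejecting any site for oligomers.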